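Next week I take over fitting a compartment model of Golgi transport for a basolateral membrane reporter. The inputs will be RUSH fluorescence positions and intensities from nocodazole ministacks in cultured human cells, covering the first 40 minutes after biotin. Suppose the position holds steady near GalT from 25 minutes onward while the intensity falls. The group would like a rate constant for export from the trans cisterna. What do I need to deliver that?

I could fit the decay, but calling it export from the trans cisterna assumes that the reporter skips the trans-Golgi network (TGN). These inputs can't establish that. Cargo in human ministacks can hold at GalT and still reach the TGN later.

For pools of intensity I at positions x, the measured centre is Σ(Ix)/ΣI. A single trans pool and a suitable mixture of cis and TGN pools therefore give the same number. I don't know that mixing causes our plateau, so I mustn't build that in as fact either.

First I need the chase taken to 60 minutes at 37 °C, scaled from GM130 at 0 to TGN46 at 1. Other labs' results are mixed, so I'll request a check in our cells with cycloheximide, sampling position and ER and Golgi intensity at 25, 40, 60 and 90 minutes. Assigning a rate to one compartment also warrants immuno-EM counts at 25 and 40 minutes.

If substantial cargo passes GalT, the model gets a TGN compartment. A faint tail won't decide it. Until the route is clear, I'll report only net loss from the whole Golgi.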